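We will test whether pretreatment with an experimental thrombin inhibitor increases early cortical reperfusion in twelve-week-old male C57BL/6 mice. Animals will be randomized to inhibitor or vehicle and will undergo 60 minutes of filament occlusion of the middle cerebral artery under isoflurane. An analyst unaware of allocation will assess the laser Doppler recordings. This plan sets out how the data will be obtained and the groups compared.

The comparison requires a substantial flow deficit in the vehicle arm. Bare nylon does not supply one, since flow recovers spontaneously to approximately 85% of baseline, and a null result could then reflect a lack of room to improve. Both arms will therefore receive collagen-coated filaments, after which untreated recovery is about one third of baseline.

Filaments will be made from heat-blunted 6-0 nylon, dipped repeatedly in 1 mg/ml Chronolog collagen suspension and air-dried, to a target of about 5 µg of collagen by weight. Because this roughly doubles infarct volume, supportive care and humane endpoints will be set for a severe stroke.

Each recording will be normalized to its own preocclusion baseline. Mice will qualify for analysis if occlusion lowers flow below 20% of that value. The filament will be withdrawn at 60 minutes, and recording will continue for a further 60. Vessel perforation, probe displacement and an unreleased common carotid tie will be grounds for exclusion, whereas low reflow alone will not. Deaths and exclusions will be reported by arm.

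The primary outcome will be mean normalized flow over the hour after withdrawal. We will estimate the difference between inhibitor and vehicle with a 95% confidence interval. The deficit can be reduced by prior inhibition of cathepsin G, and whether thrombin inhibition also reduces it is the question under test.

Flow data will not be used to assign a mechanism. Persistent thrombosis is a likely explanation for the deficit, but inflammation and swelling caused by a thicker or rougher tip remain possible. Brains from both arms will therefore be examined directly for thrombi. We will report higher flow in treated mice as improved reperfusion, and will conclude that the effect is antithrombotic if controls also have cerebral thrombi and treatment reduces them.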